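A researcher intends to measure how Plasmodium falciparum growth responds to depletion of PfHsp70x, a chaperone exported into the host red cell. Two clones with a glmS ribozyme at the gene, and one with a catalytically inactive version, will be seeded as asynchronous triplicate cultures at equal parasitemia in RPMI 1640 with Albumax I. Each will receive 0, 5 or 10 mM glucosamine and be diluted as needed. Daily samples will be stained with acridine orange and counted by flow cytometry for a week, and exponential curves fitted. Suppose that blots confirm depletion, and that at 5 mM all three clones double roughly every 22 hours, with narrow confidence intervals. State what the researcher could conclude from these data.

A 22-hour doubling time corresponds to about 2.2 doublings per 48-hour cycle, or roughly 4.5-fold multiplication, which is credible for healthy cultures in Albumax. Over a week it gives about a 200-fold increase. An undiluted culture starting at 0.5% would exhaust its medium and red cells, forcing all clones towards a common ceiling. Here the cultures are diluted as needed, and sustained growth at this rate, fitted to dilution-corrected counts, argues against such a limit.

Millimolar glucosamine can itself slow parasites, particularly at 10 mM. However, the inactive-ribozyme clone receives the same exposure, so at 5 mM any direct effect is shared. To conceal a knockdown defect, glucosamine would have to burden the control selectively by a matching amount, or restrict growth so severely that the chaperone no longer mattered. Neither is likely at 4.5-fold multiplication per cycle, and the untreated cultures measure the direct cost.

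Depletion might also be too slow or too shallow. Ribozyme cleavage stops new synthesis without removing existing protein, but each cycle requires fresh export into a new red cell, and the week spans 3.5 cycles. A 20% loss per cycle would leave counts at roughly half the control value and lengthen doubling to about 26 hours, which narrow intervals should resolve. The blots confirm depletion, although a small remaining pool could still be functional.

The researcher can therefore conclude that depleting PfHsp70x, to the extent seen on blots at 5 mM glucosamine, has no detectable effect on asexual multiplication over a week in these culture conditions, with agreement between two clones. This does not establish that the protein is wholly dispensable, which would require a knockout, and it does not address cytoadherence or survival in a host.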